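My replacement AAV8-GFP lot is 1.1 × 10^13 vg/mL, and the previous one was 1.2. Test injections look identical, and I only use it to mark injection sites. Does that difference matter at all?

No, it doesn't matter. The difference is about 8%, which is within the normal error of a titer measurement, and your test injections already show that the lots behave alike. Keep the same volume and dilution, note the new lot number and titer for your methods, and carry on.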